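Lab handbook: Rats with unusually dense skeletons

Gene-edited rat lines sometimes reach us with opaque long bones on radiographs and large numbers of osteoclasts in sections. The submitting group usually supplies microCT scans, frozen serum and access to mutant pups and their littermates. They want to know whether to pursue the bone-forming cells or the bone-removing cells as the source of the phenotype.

Most people would first run serum CTX and take a high value as proof of active resorption. Yet in dense-boned mice, CTX can exceed twice normal with barely functioning osteoclasts. Dividing by TRAcP 5b is no safeguard, as the defect may impair TRAP secretion too. The evidence comes from mice, so check each rat line directly.

1. Inspect the marrow cavity. If bone fills it, use spleen, which still supplies precursors. Do the same for littermates so that the sources match.
2. Harvest about six animals per genotype early, because severe mutants may die young.
3. Culture the cells with M-CSF and RANKL, confirming doses on normal rat cells. Use bone slices, since mineral coatings miss collagen digestion.
4. Divide each animal's resorbed area by its multinucleated TRAP-positive cell count from parallel wells. This separates poor function from poor differentiation.
5. Compare the mutant/wild-type ratio's confidence interval with a margin fixed beforehand from control variability. An interval below it means defective resorption, whatever the serum says. One above it means intrinsically functional cells, and one spanning it calls for more animals.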